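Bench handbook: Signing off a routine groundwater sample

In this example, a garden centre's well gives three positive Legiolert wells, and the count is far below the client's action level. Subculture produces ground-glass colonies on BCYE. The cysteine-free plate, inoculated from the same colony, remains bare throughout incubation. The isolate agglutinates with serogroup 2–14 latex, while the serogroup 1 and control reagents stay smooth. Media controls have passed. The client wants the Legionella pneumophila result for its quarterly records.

1. Read the cysteine and latex results together. Some environmental L. pneumophila form typical colonies yet grow sparsely without cysteine and react with neither latex reagent. Those isolates risk wrongful rejection, so they are held as presumptive until mip qPCR or MALDI-MS identifies them.

2. Check whether that applies here. The cysteine-free plate stayed bare while BCYE supported growth, so this isolate has the ordinary cysteine requirement. It also reacts with latex, leaving no conflict to resolve.

3. Verify the controls, because clumping means little if the isolate also clumps the control latex. Here the reaction is confined to the 2–14 reagent and is supported by both morphology and cysteine dependence.

4. Report L. pneumophila, serogroup 2–14, under the usual procedure. Take the most probable number from the tray table and adjust it for the volume tested, since the table gives the count per tray.

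5. Release the report without a presumptive label. The conventional results agree, and the count does not trigger the extra cross-check used above an action level.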